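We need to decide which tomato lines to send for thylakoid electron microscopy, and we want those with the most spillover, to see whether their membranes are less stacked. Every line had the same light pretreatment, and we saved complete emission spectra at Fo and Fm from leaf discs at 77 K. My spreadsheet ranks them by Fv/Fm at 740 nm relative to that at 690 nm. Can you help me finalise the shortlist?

Rerank the lines after removing direct PSII light, which could otherwise promote the wrong ones. Its tail stretches beyond PSI's band, so the cleanest wavelength lies around 750 nm, with worse contamination on either side.

For each line, locate the trough in R = Fv/Fm. Fit the 730–780 nm values with R = RI + γ(R690 − RI), where γ = (a + bλ)/Fm(λ) is the PSII proportion, and a, b and RI (pure PSI's ratio) are adjustable. Sort by (R/R690 − γ)/(1 − γ) at the trough. As γ is model-dependent, consider lines tied if shifting it a few hundredths swaps them.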